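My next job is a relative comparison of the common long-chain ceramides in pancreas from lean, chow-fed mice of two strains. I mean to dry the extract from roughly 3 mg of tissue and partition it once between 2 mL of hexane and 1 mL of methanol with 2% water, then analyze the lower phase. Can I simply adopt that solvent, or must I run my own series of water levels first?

I can adopt it. This is the tissue, scale and solvent ratio for which the tradeoff is known, and I am following the abundant ceramides, which behave alike with no evident chain-length trend.

I should expect about a quarter less ceramide signal than anhydrous methanol would give. In return, the 2% water curbs carryover of triglycerides and cholesteryl esters. Borrowing a bottle of 95% methanol would cost me more than half the signal, and the phospholipids would give no warning because they stay mostly in the methanol. So I will measure the water carefully and make one batch for both strains.

That quarter is a relative loss, and I won't turn it into an absolute recovery. A check of both layers at 0% and 2% would be needed if I changed tissue or solvent ratio, repeated the partition, or added short-chain or extra-hydroxylated ceramides. None of that applies, and these are not fat-rich extracts.

I will vortex three times for 30 seconds, spin at 5,000 rpm for five minutes, and analyze the methanol layer.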